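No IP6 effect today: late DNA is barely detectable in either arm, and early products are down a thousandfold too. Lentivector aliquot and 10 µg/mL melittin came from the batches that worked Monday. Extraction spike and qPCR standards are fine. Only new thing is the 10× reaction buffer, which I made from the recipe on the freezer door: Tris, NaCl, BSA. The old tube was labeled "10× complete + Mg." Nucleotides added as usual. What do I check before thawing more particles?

Check the magnesium. The old buffer had it and your recipe lists none. Reverse transcriptase needs Mg²⁺, so leaving it out would wipe out early and late products regardless of IP6, while the spike and standards stayed normal.

Confirm that nothing else in the reaction supplies it, then get the old concentration from the tube's maker or their notebook. Ask whether "complete" also meant DTT or anything else. Failing that, about 2 to 3 mM final MgCl₂ is a reasonable start with dNTPs around 0.1 mM each. Nucleotides bind magnesium roughly one to one, so if you include millimolar rNTPs, add enough extra to cover them. Keep IP6 out of the 10× stock, since it can precipitate with concentrated magnesium.

Also check the pH, usually about 7.5 to 8, and your dilution arithmetic. Unadjusted Tris base or excess salt would be my next suspect.

You can test the buffer without particles by running purified RT on a control RNA with and without added magnesium. Otherwise, split one aliquot between new buffer, new buffer plus magnesium, and any remaining old buffer, all with IP6. Early products at two hours should show the rescue. If only the old buffer works, remake yours from the full recipe, and if neither does, replace the dNTPs. Then fix the freezer door recipe.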